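The LC3B gel assay is meant to measure how much of that protein has been attached to lipid, using the product's faster migration. I read that in purified reactions a soluble intermediate can keep pace with the product, inflating the estimate.

Blots of the cell-death protein gasdermin D have a similar weakness. Infected cells can contain two nearly equal fragments, only one matching the pore-forming form, and measuring both exaggerates activation. Each assay gives two molecules one name because they run together.

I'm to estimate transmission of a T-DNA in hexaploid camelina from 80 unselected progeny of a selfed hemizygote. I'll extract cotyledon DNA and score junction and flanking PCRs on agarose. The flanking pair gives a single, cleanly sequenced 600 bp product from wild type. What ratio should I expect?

With normal disomic inheritance the plants should be about 20:40:20, but my scores could approach 20 wild types, 60 hemizygotes and no homozygotes. Like the intermediate or the second fragment, a homeolog's product could occupy the expected position. Outcompeted in wild type, it may amplify when both target copies are interrupted, and I'd report a transmission defect that doesn't exist.

A reference lane helps with gasdermin, but cannot distinguish products of equal length. I'll sequence the flanking band from each two-band plant and check the bases that distinguish subgenomes. Target sequence supports hemizygosity, while homeolog sequence means a probable homozygote. Only if the bands are on target and homozygotes are still missing will I suspect an abnormal insertion.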